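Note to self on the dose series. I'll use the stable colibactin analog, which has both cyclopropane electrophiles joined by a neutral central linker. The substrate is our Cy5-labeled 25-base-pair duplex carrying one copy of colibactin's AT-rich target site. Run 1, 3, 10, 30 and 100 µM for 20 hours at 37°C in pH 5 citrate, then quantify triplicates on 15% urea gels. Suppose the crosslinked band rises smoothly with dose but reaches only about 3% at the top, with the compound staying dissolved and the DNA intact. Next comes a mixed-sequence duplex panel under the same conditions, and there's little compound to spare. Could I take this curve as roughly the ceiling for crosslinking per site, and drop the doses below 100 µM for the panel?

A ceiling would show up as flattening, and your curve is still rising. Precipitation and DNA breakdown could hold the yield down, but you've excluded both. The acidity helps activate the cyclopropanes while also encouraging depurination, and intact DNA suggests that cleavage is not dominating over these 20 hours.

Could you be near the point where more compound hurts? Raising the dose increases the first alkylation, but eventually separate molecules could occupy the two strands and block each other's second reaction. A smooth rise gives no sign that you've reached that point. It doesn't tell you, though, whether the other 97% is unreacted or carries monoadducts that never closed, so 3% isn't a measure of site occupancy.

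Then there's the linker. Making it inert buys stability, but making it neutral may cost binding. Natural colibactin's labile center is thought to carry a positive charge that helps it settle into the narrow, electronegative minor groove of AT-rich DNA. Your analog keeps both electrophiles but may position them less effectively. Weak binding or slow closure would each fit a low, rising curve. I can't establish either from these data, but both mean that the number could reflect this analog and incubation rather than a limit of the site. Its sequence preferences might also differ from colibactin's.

That matters for the doses, because your curve can stand for the panel only if this duplex is among the analog's best substrates. You chose it for a different molecule. Losing the charge could weaken binding in an AT-rich groove, and changing the center could also make other grooves easier to occupy. Nothing requires the native site to stay ahead.

The structure alone cannot tell you whether any sequence actually overtakes it. That comes only from limited experimental evidence on this analog, which crosslinks sites with two central GC pairs, such as AACGTT, robustly while barely crosslinking the native site. The preference reverses, although the linker is not proven to be the sole cause. Your 3% may therefore come from a poor substrate, and at 100 µM the good ones could saturate and become impossible to rank.

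The lower doses are also the cheap ones. At equal volumes, all four together use 44 parts of compound against 100 for the top dose, so dropping them saves only about 31%.

Don't treat the curve as a ceiling. Run the panel at 10, 30 and 100 µM, including a GC-centered duplex beside your original one so that any reversal shows directly. Compare sequences at a dose where the strongest substrate is still below its plateau.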